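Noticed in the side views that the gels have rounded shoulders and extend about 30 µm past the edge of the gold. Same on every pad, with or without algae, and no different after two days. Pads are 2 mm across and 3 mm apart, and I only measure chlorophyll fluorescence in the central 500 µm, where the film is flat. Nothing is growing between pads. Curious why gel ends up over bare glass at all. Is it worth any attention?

No, this is a normal edge effect. Oxidized mediator diffuses sideways as well as upward from the gold, crosslinking polymer just beyond the edge and rounding the shoulders. Swelling after deposition may add a little.

- It is the same without algae and stable for two days, so it isn't outgrowth.
- The overhang uses only 60 µm of each 3 mm gap, leaving the pads well isolated.
- Your measurement region ends 750 µm inside the gold edge, well clear of the shoulder.

Carry on as you are, and keep a side view as a reference. It would only matter if you shrank the gaps to around 100 µm or made much thicker gels, in which case shorter depositions would limit the spread.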